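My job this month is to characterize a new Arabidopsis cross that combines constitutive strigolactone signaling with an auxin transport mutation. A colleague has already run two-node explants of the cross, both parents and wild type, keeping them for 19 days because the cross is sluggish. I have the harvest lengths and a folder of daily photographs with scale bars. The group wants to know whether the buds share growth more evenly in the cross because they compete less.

The quick answer would be the relative growth index at harvest: RGI = longer bud / sum of both buds. But suppose a branch reaches 36 mm while holding its neighbor at 4 mm. That scores 0.90. If it then stops and the neighbor reaches 32 mm, the score drops to 0.53, almost perfect equality. Such handovers occur in some lines with constitutive strigolactone signaling plus other changes, often enough to pull down a mean. I need the order of growth, so the photographs come first.

I'll measure both buds on every day. A bud counts as active once it exceeds roughly 2.5 mm/day, provided that cutoff separates slow from rapid growth in my curves. Only explants with an active bud get an RGI, and I'll give the active percentage separately.

Next comes the decisive plot, top length against bottom length, with one day-by-day line per explant. Staying near the diagonal means the buds grew together. Staying by an axis means one dominated. Running along an axis and then bending sharply toward the diagonal means they took turns. I'll compare those frequencies among genotypes and use length-versus-time curves to see whether the second bud waited until the first slowed. Two long branches support weak competition only if they grew together.

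Where they took turns, I'll graph RGI through time and look for a peak followed by a decline. I can also compare RGI before the leader stops, though that isn't a validated correction. Without handovers, harvest RGI will serve.

The longest bud's days to activation and peak growth rate get their own table. Sluggishness doesn't prove strong competition, and 19 days needn't put these genotypes at the same stage.

Finally, I'll repeat with one-node explants alongside, to see whether late starts or early stops also happen without a rival. The cause of such arrest is unknown, so I won't claim a mechanism.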